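Red blood cells in calcium-rich saline lose water within half an hour of meeting the compound Yoda1. In culture medium, the loss takes about six hours to show, probably because calcium is scarcer. Sample on the saline schedule and the drug seems useless.

Prion-infected brain slices set a similar trap. Those from ordinary mice take months to lose neurons, so an endpoint adapted from faster, engineered tissue finds no damage. In both cases, a quick system sets the clock for a slow one.

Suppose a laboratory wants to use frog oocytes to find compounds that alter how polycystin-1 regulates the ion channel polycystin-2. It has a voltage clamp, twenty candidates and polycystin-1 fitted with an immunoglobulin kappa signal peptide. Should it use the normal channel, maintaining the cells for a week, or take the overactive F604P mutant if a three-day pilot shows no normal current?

That pilot carries a deadline suited to speedier proteins, and so would mistake lateness for inability. Day 3 corresponds to the early blood sample or the premature slice harvest, though the mechanisms differ. A usable channel would be discarded.

Take the week. With 90 ng of mRNA, normal polycystin-2 is undetectable electrically at days 3–5 but measurable at day 7, possibly because it reaches the surface slowly. The mutant could reverse the very effect under study: this polycystin-1 roughly doubles normal current but reduces F604P's inward current. Inject 90 ng and record on day 7, without added calcium, beside equally old water-injected cells.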